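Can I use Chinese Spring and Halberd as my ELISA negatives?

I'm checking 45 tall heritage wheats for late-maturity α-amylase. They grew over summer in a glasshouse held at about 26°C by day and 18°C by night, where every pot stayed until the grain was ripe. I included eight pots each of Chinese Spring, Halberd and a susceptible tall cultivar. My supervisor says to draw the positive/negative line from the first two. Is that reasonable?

Yes, go ahead. What settles it is that your pots stayed under the same conditions until ripeness.

Those two cultivars become doubtful negatives when warm-grown plants get a cool shock partway through grain filling. Their chromosome 7B resistance may then fail, pushing the line so high that susceptible entries slip under it. In that situation you would use something like Hartog and Janz, verified in each run. Experience varies between labs, so if you ever add a shock, test your standards with and without it.

Your setup is how tall wheats were traditionally classified, since susceptible talls produce the enzyme unaided. Warmth does suppress expression in gibberellin-insensitive semi-dwarfs, but your entries are all tall.

Make sure your susceptible cultivar sits well above both negatives. Log-transform the optical densities from the sixteen negative pots, average them, and add three standard deviations. Call anything above that on the log scale positive. The multiplier is only a working rule, so see that it sorts your known material correctly.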